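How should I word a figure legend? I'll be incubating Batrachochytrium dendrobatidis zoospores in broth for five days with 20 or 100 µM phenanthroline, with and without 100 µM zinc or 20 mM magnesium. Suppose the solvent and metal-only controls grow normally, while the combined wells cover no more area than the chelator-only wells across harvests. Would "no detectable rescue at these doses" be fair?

Yes, it would. The time to worry about such a statement is when a metal's benefit emerges only after the chelator is removed. That happens in a strain of B. salamandrivorans. After five days in 20 µM phenanthroline, its cultures show no rescue, but those that had zinc or magnesium partly recover over four days in plain medium and outgrow the chelator-only cultures.

Your organism is B. dendrobatidis, and that delayed benefit is absent in it at both 20 and 100 µM. The reading taken during exposure and the later reading lead to the same conclusion, so you can go ahead with your planned assay.

Compare combined with chelator-only wells at each dose, account for harvest, and correct for multiple comparisons. Name the strain, medium, concentrations and exposure time, since your result will not speak for other conditions. If the data come out as you suppose, write: "Neither zinc nor magnesium detectably rescued growth during five days in broth with 20 or 100 µM phenanthroline."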